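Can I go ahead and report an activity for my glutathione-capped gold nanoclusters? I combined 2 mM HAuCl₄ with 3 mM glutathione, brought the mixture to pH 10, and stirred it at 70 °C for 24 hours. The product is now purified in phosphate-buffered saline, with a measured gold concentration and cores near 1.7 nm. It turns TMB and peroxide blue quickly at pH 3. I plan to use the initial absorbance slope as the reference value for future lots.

A rushed number could understate the rate by including the bent part of a fast trace, or overstate it by counting color that forms without any catalyst. Ordinary kinetic practice handles both, and your plan is sound.

There would be a deeper concern if the clusters had grown at the mixture's natural pH of about 2. Such material has normal size and ligand content but only a small fraction of the attainable activity, which makes it a poor benchmark. You brought yours to pH 10 before heating, so that concern does not apply. Use the batch you have and measure it as follows.

1. Prepare several dilutions of the stock, and calculate the final gold concentration that each will give in the well.
2. Set up replicate wells with a fixed TMB concentration in your pH 3 buffer. Check that adding the sample leaves the mixture acidic, since the reaction slows toward neutrality.
3. Include blanks containing the same volume of phosphate-buffered saline without clusters.
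4. Start the reaction by adding hydrogen peroxide to 1 M, mix, and immediately begin recording absorbance at 652 nm at a constant temperature.
5. Fit a line to the early, straight portion of each trace. If the curve bends too soon for a good fit, use a more dilute sample.
6. Calculate activity as the sample slope minus the blank slope. Confirm that it rises in proportion to gold concentration over the dilutions you use.
7. Report the mean and spread together with the gold, TMB and peroxide concentrations, assay pH, temperature and well volume.

Test future lots under the same conditions and at the same gold concentration. Their corrected slopes can then be compared directly with this one.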